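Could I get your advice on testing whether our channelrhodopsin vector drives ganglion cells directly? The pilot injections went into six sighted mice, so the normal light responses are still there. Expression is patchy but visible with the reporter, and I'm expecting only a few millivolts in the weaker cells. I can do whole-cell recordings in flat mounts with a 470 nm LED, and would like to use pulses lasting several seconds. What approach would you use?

I'd block synaptic input and identify channelrhodopsin by its speed. Melanopsin survives the blockers, and several seconds at 470 nm can produce a few millivolts without any vector, so add brief pulses to your protocol.

1. Target reporter-positive cells with minimal excitation light, then allow ten minutes of darkness.
2. Apply 50 µM L-AP4, 40 µM DNQX and 50 µM D-AP5, confirming that fast responses vanish in reporter-negative cells. I'd add 1 µM ACET, since DNQX can spare OFF pathway kainate receptors, leaving a sustained hyperpolarisation that could mask a weak response. This may not occur in your cells, so compare voltage during long pulses before and after ACET.
3. Clamp at −70 mV and average 20 to 50 pulses of 5 to 10 ms, starting near 1 mW/mm². Direct current begins within about a millisecond, whereas photoreceptor input takes tens of milliseconds and melanopsin is usually slower still.
4. Run your long pulses in current clamp, a couple of minutes apart. Most channelrhodopsins close within tens of milliseconds, so a creeping rise and a tail lasting seconds suggest melanopsin, unless yours is a slow variant.
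5. Repeat with the pipette off the cell, because light striking the silver wire also produces an instant signal. Shield the wire if so.

Uninjected retina is your best negative control, since apparently negative neighbours may express weakly. For doubtful cells, 100 µM meclofenamic acid for 20 to 30 minutes tests for spread through gap junctions. A direct response should survive it.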